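A neatly laminated skin patch is easily mistaken for a well-bonded one. Yet silicone adhesive cured separately can part from the acrylic drug layer on peeling, probably because it releases from acrylic as from skin. Surviving assembly says little about surviving use.

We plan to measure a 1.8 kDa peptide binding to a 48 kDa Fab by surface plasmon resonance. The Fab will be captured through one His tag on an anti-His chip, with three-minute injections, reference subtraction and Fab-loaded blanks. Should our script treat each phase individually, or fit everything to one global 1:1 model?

| Patch | Chip |
|---|---|
| Silicone layer | Captured Fab |
| Bond to acrylic | Single tag |
| Peeling | Peptide binding, apparently |

The match is one of pattern, since nobody has established how binding would release Fab. Blanks contain no peptide and miss this loss. Each departing Fab subtracts about 27 peptides' worth of signal, so a global fit should make the complex look too short-lived.

Prepare to treat the phases individually. The patch needs remaking, but these curves may be salvageable.

- Look for concentration-dependent sagging or negative tails, ruling out reference binding. Without either, global fitting is fine.
- Otherwise, trim association before it turns down, and take ka from the slope of observed rate against concentration.
- Fit dissociation with a free offset, negative values included, and calculate KD = kd/ka.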